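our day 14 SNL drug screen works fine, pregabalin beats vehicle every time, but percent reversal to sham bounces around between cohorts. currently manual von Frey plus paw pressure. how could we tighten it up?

I'd look at the denominator first, since percent reversal magnifies any shift in the gap between sham and vehicle. Plot raw sham, vehicle and pregabalin values by cohort, separately for each test, and see which moves.

If it's the shams, standardise muscle retraction and bone removal, because the exposure alone can lower paw pressure thresholds while von Frey sits at its ceiling. After transverse process removal, shams may still overreact to painful forces at day 14. This varies between labs, so check yours by grading response intensity to filaments well above threshold and comparing the change from baseline in area under that curve with a naive group's. Use eight to ten shams, or calculate reversal towards each rat's presurgical baseline and keep shams as a quality check.

If it's the vehicle group, keep one surgeon, set an entry criterion in advance (commonly below 4 g), and randomise by day 13 threshold. If only pregabalin moves, fix the dose, feeding state and timing, for example 30 mg/kg orally with testing at two hours. Stagger dosing to hold that interval, and check rotarod performance, since sedation can inflate reversal.

Use one blinded tester, run von Frey before paw pressure, and analyse filament thresholds on a log scale. Electronic von Frey is worth trying if many treated rats reach the cutoff.

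For decisions, I'd use the difference from vehicle, with cohort as a block and predose threshold as a covariate, and report reversal secondarily with confidence intervals. If your old cohorts differ no more than those intervals predict, the bounce is just sampling noise.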